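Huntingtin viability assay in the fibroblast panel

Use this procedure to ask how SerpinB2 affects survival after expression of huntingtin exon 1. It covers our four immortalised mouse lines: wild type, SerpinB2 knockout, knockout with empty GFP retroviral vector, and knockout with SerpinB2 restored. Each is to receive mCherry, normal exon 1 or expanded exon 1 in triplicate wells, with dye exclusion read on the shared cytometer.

1. Seed 6-well plates, allowing a set of reagent-only wells for every line. These matter most, because the control plasmids are not inert here. Normal huntingtin harms the knockout about as much as expanded huntingtin does. Even mCherry is toxic once the knockout carries the empty vector, although untransduced and restored cells tolerate it.

2. Lipofect 200 ng of plasmid per well. Give the reagent-only wells the same amount of reagent, so that the baseline includes any harm from the lipid.

3. At 48 hours, pool floating and attached cells and measure dye exclusion by flow cytometry. Discarding the medium would discard dead cells.

4. Score the whole population, since reagent-only wells cannot be gated on mCherry. Confirm that transfection efficiencies are similar and high enough to reveal a loss, because untransfected cells dilute toxicity.

5. For every plasmid, calculate relative viability = viability with plasmid / mean reagent-only viability of the same line. This baseline is less well matched because it lacks DNA, but dividing by a toxic control would erase both the shared toxicity and its rescue.

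6. Inspect the controls in each line. A value reliably below one shows that the control does harm, without showing why.

7. If you need to know whether expression is responsible, repeat with extra wells given an equal amount of matched, equally pure promoterless plasmid. If only the expressing plasmid is toxic, try weaker expression. If both are, measure expression toxicity against the promoterless plasmid.

8. To ask whether the expansion adds toxicity within one line, compare expanded with normal huntingtin at similar expression, since both bear the costs of delivery and expression.

9. For conclusions about SerpinB2, compare the step 5 values across lines, and print the control values beside any ratio you report.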